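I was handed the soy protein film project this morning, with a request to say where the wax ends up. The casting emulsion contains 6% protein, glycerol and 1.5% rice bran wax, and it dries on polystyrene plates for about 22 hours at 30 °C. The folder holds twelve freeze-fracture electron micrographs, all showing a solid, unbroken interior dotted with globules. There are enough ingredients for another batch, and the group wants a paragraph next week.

What do these pictures actually tell me? Some wax is inside. They cannot tell me that it all is, because the contrast from a metal-coated fracture comes largely from its shape. A waxy zone could meet a protein zone without a visible seam, and 22 hours gives wax plenty of time to move.

Above all, I need contrast that follows the lipid. I'll dissolve Sudan III in the molten wax, then emulsify and cast as usual, making wax-free films alongside. I'll also leave a tube of the dyed emulsion at 30 °C for the full drying period or longer. Colored cream would be a warning, and the micrographs are no substitute for that stability check.

My answer will rest mainly on cross-sections viewed under differential interference contrast at roughly 200×. I must track which edge touched the plate and inspect both, since wax can accumulate underneath despite rising in a tube. The blank will show me which fringes are merely optical.

Next I'll mount pieces air side up and plate side up for SEM at 1000–2500×. I'm looking for porous crust or unevenly coated protein particles, over several fields so that I don't miss patches.

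Then I'll measure contact angle, gloss and water vapor permeability against the blank. These can only corroborate, because texture and lipid chemistry change them too. I won't take comfort from an absent infrared carbonyl peak either, as a layered film may lack a distinct one.

Red bands with interior globules will go down as "partly stratified, with some dispersed wax." Red throughout, with consistent surface results, earns "dispersed." The evidence for hidden layering is slim, so either is possible.

For now, my draft will say: "Fractures showed wax globules within a compact matrix. Layers were not resolved, but enrichment at either face remains possible."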